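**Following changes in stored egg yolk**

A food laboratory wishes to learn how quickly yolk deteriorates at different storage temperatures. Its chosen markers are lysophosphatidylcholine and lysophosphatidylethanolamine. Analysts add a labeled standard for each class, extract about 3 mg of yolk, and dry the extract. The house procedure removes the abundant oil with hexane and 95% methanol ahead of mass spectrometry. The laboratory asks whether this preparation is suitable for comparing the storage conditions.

Each peak in such an analysis comes from the portion of a lipid that remains in the methanol when the solvents separate. Oil moves into the hexane, while strongly polar lipids stay below.

Difficulty arises with weakly polar analytes, notably ceramides. With twice as much hexane as methanol, their signal drops by around a quarter at 2% water and by over half at 5%, relative to water-free methanol. Analysts who need them should begin at 2%, where most oil is already removed.

Both markers here are lysophospholipids, which prefer methanol across that whole range. The house procedure is therefore suitable.

Combine the extract with 2 mL of hexane and 1 mL of 95% methanol. Vortex in three 30-second bursts, centrifuge for five minutes, and draw off the hexane. Evaporate the remaining layer under nitrogen at 30°C, reconstitute, and calculate each marker from its ratio to the matching standard. As with any very fatty material, verify oil removal and marker recovery on a pooled sample. The storage conditions can then be compared directly.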